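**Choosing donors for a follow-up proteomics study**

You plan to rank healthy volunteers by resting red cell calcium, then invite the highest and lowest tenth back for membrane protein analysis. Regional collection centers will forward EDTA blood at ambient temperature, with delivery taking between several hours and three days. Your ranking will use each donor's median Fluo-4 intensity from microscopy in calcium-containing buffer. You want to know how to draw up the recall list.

**Likely trouble:** The top of the list may fill with donors whose parcels were slowest. At room temperature, EDTA and heparin blood both drift above their fresh resting signal within three days. It is not settled how far this represents extra calcium as opposed to differences in dye handling.

**Prevention:** Supply citrate-phosphate-dextrose-adenine (CPDA) tubes, filled to nominal volume. Require whole-blood transport at 4°C, and finish imaging within 72 hours of collection. Watch for a temporary overshoot when the cells return to calcium-containing buffer. A fixed reading time on the plateau is worth trying, but is not a proven cure.

**Verification:** Laboratories have had mixed outcomes, so confirm the procedure locally. Keep several donors' blood under shipping conditions for the longest delay, then measure it beside their freshly collected heparin blood in a single, identically prepared run. Look for little added hemolysis and signal differences, including scatter, much smaller than the gap between your high and low groups.

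**Action:** Rank only samples whose handling meets that standard. Redraw the others, on site if necessary, before issuing invitations.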